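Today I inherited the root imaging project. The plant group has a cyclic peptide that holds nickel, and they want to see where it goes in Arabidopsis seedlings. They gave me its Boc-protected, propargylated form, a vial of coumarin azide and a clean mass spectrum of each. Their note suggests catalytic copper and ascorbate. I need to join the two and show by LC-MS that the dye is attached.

Something that holds nickel could hold my catalyst too. I am tempted to trust the Boc groups, but they cover only amines. The remaining donor atoms could tie up enough copper to stop the coupling entirely, so bipyridine goes in from the outset.

My provisional charge is 0.2 equivalents of 2,2′-bipyridine mixed beforehand with 0.2 of CuI, followed by 0.4 of sodium ascorbate. That goes into 8 mM peptide and two equivalents of azide in DMF under argon. After two hours at room temperature, I'll look for shrinking alkyne and a coumarin-bearing peak at the summed mass. Slow progress means warming to 60°C.

This reasoning rests on little evidence, and not every lab sees the problem. I'll check by reacting a simple alkyne without ligand, both alone and spiked with peptide. If only the spiked vial fails, trapping is likely. If both fail, I'll suspect air or reagents.

Once I see product, I can move on to C18 purification, acid removal of Boc and a second column.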